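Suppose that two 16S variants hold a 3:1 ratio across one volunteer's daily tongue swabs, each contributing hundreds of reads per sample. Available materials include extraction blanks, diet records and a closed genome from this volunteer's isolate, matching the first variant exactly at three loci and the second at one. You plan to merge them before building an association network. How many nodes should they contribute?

Model answer: Sparse counts could make the ratio unreliable, but hundreds of reads per variant are ample.

The plan treats two signals that move together as one source. Separate sources can also keep step, probably through shared surroundings or dependence, so a merge based only on a flat ratio can erase an organism and its association.

That mistake requires covariation to stand in for evidence of a shared genome. Here the volunteer's own isolate carries both sequences at separate loci, and its copy ratio equals the read ratio. Exact matches within one genome, together with tight covariation, are the conditions under which merging is justified.

The pair should contribute one node. Sum the two counts in each sample and build the network as planned.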